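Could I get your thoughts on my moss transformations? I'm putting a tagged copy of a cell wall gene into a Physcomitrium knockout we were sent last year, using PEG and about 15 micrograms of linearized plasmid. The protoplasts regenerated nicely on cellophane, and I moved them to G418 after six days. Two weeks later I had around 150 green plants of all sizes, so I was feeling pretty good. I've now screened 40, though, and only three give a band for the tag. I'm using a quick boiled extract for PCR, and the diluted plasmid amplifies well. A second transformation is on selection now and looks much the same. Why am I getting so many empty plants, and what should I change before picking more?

First check how the knockout was made. If it already carries nptII, G418 cannot select your construct, and you'll need another marker, such as hygromycin. Put untransformed knockout and wild type on your plates. Growth of only the knockout means existing resistance, while growth of both means weak selection.

If both die, you probably have transient transformants losing unintegrated plasmid, which is very common after one selection round. Give both batches two weeks without drug, then another week or two on G418, and pick plants growing throughout.

Boiled extracts can also give false negatives, which clean plasmid won't reveal. Amplify a native gene from the same extracts, and switch to CTAB preps if that fails. Meanwhile, keep your three positives and check their integration and expression.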